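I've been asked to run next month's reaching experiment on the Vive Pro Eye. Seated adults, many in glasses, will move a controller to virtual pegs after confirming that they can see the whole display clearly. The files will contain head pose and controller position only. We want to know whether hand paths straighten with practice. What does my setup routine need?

Glasses in this headset make me think of gaze recording. Informal experience says they push the rubber flaps over the eye tracker's illuminators, even with the picture intact. For gaze, I would fold the flaps down, warm the headset against fog, retry before excluding anyone, and validate each session, since glasses wearers track worse even once calibrated.

But my hand paths come from the controller, and those illuminators contribute nothing to controller or head position. Everyone will already have confirmed a clear view. I'll fit the headset normally and run the task, glasses wearers included.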